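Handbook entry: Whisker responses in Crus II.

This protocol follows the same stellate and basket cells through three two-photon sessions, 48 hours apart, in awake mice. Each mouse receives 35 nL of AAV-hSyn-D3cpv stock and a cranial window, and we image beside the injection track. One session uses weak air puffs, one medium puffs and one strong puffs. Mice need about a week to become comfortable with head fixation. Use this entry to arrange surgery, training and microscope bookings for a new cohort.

Schedule backward from the day the cells are likely to deteriorate. They are bright by days 3–4, but may remain usable only until about day 6, or day 12 with mannitol. Their axons then bleb and they die within days, so the customary three-week wait can miss them entirely.

1. Set a provisional deadline of day 10 with mannitol or day 5 without it, counting injection as day 0. These cautious limits allow for variation between mice.
2. Calculate the latest start as deadline − (sessions − 1) × spacing. With mannitol, this is 10 − 2 × 2 = day 6. Without it, you would have to start on day 1, before the cells are bright. Book days 5, 7 and 9 to keep a spare day.
3. Pilot each virus batch and dose, because the evidence for these timings is thin, and titer or window timing may shift them. Take stacks of the same cells every two to three days from day 3. Put the deadline two to three days before the first beaded axon, swollen soma or missing cell.
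4. Implant the headplate in an earlier surgery. Complete handling, injection habituation and head-fixation training before giving virus, since a week of training afterward would consume most of the usable period.
5. Give 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus, under your approved animal protocol. It roughly doubles the time available.
6. Allow about three days of recovery, then map cells on days 3–4 if the mouse is well.
7. Counterbalance puff strengths across sessions, so that declining health cannot mimic a stimulus effect.
8. Repeat the stacks at each session and around day 12, and flag recordings made shortly before damage. Moderate brightness and normal resting calcium do not establish health.
9. Inspect previously unimaged fields too, because damage there argues against the laser as the cause.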